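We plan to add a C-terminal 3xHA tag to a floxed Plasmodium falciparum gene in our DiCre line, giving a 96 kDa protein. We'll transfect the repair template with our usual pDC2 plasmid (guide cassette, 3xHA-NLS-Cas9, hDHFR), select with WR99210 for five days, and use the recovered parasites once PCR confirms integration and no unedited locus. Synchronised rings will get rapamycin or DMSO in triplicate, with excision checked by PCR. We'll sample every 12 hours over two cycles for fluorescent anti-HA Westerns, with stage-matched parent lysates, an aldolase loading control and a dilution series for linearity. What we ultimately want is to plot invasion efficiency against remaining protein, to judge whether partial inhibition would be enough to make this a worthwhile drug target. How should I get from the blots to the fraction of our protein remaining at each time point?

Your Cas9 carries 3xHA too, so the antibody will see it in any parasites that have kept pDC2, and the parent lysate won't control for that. Could any of that signal end up at 96 kDa? The intact enzyme is much larger, but any breakdown product that keeps the tag will be detected, and your integration PCR says nothing about whether Cas9 has gone. An overlapping fragment is therefore a risk that none of your controls excludes. Because it would persist after rapamycin, a complete knockout could look like partial depletion, which is exactly the distinction your drug argument depends on.

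I would first run a long gel with stage-matched parent, your DMSO and rapamycin samples, and a line expressing the same tagged Cas9 with no tagged target. That control must show full-length Cas9 to be informative. Count a band as yours only if it is missing from both controls and falls after excision. If you cannot separate it from a Cas9 band, do the time course in a verified Cas9-free clone.

Once it is identified, measure that band alone, subtract background and normalise to aldolase. Each rapamycin value divided by its paired DMSO value, within the linear range, is the fraction remaining.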